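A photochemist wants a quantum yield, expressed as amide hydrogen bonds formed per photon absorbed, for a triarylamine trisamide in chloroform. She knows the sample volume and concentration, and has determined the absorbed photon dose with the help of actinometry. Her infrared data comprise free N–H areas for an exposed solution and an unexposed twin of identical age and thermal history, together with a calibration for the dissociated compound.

Begin with the Beer–Lambert law. At total concentration c and path ℓ, fully dissociated neutral molecules with integrated absorptivity ε give a free N–H area of cℓε.

Let ordinary hydrogen bonding remove a fraction b of that area. Photo-oxidation removes a further fraction q through radical cations and, apparently, their mixed-valence association with neutral molecules. Then A = cℓε(1 − b − q), so

α = 1 − A/(cℓε) = b + q.

In darkness q is zero. After exposure q is unknown and nonnegative, giving b ≤ α. The EPR radical fraction cannot stand in for q, which may be several times larger.

With three amides per molecule, volume V and N moles of absorbed photons, it follows that

Φ ≤ 3cV(α_exposed − α_dark)/N.

She should report this inequality, which allows a true yield of zero. Absorption near 3200 and 1566 cm⁻¹ accompanies q and cannot exclude that possibility. Support for these assignments is narrow, so she should compare their growth with radical content. A positive yield requires growth at 3290 and 1655 cm⁻¹ beyond the twin, corroborated by prompt scattering.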